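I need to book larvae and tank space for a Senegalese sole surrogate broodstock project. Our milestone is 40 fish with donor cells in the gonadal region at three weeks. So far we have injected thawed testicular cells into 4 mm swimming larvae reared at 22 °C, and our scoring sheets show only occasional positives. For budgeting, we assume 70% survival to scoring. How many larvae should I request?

Change the recipient stage before scaling up, because budgeting around 4 mm larvae could more than double your order. They are immunologically immature, yet incorporate cells poorly, as do larvae finishing metamorphosis. Arrange to inject just as metamorphosis starts, at about 5.2 mm and 10 days after hatching at 22 °C.

Then use larvae injected = positives wanted / (survival × 0.27). For you, 40 / (0.70 × 0.27) is about 212, so request around 270, plus uninjected controls. The planning factor rests on limited evidence, so revise it after scoring your first batch.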